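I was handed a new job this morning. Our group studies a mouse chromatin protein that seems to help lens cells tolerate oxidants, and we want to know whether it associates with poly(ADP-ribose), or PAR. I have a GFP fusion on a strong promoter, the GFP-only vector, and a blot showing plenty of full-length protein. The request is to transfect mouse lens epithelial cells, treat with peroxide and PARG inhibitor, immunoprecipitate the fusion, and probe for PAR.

What has to be true for this to work? The transfected cells must make PAR, and I would be filling them with a protein that may blunt oxidative damage. Excess CHD6 strongly suppresses peroxide-induced PAR, probably through antioxidant defenses. The PARG inhibitor would not save me, since it only protects polymer that has already formed. I could get an empty lane from a real binder.

I don't know that our protein behaves like CHD6, so that measurement comes first. I will give fusion and GFP-only cells 5 µM PARG inhibitor, with and without 1 mM peroxide for one hour, and compare total PAR. If induction holds up, the requested immunoprecipitation is reasonable. If it collapses, I must provide the polymer myself.

1. I will express the fusion, GFP alone, and the known binder GFP-CHD4 separately in HEK293 cells, omitting peroxide.
2. I will lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT with protease, PARP and PARG inhibitors, then sonicate briefly and clarify.
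3. I will coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. If our protein has another known ligand, I will make positive control beads with that too.
4. I will quench with 80 µM biotin for 15 minutes and wash twice.
5. I will rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C, wash up to five times in lysis buffer, and elute in hot SDS sample buffer.
6. I will blot every input and eluate for GFP.

I can claim association if both fusions appear only on PAR beads and GFP stays off both bead types. If CHD4 fails, a negative tells me nothing. Direct binding would need purified protein, because extracts contain possible bridges. For relevance in cells, I will check that recruitment to laser damage vanishes with PARP inhibition and lingers with PARG inhibition.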